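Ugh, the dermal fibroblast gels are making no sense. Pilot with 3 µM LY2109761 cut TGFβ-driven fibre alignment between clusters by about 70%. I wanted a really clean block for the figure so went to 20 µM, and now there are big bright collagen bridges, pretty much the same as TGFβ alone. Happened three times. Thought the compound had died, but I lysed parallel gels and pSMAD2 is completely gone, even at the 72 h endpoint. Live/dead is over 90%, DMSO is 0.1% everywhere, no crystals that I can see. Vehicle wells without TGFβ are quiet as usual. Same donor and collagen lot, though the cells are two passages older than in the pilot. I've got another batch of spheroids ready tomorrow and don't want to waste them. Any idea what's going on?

My best bet is an off-target effect at 20 µM, so go back to 3 µM for the figure. The absent pSMAD2 shows the compound is active. In order of likelihood:

1. The high dose drives remodelling itself. LY2109761 suppresses it at low micromolar doses, but around 20 µM can induce it through MEK and ERK, while SMAD stays silent and cells stay viable. The direct target is unknown. Your vehicle wells can't reveal this, but bridges with 20 µM and no TGFβ would.
2. The older cells depend less on SMAD2 signalling to contract in response to TGFβ. If so, 3 µM will now fail too, and you should thaw an earlier vial.
3. The bridges are bright without being aligned, since cell strands also show up in reflection. Check fibre orientation in your existing images, and add phalloidin next time.

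Tomorrow, run 0, 1, 3, 10 and 20 µM, each with and without TGFβ, in triplicate at 0.1% DMSO. If spheroids are short, keep 0, 3 and 20. Pretreat for 90 minutes, match spheroid spacing because it strongly affects bridging, and image at 24, 48 and 72 h.

Check pSMAD2 at 3 µM too. If it's already gone, 70% may simply be the full effect. Blot leftover lysates for phospho-ERK and total ERK, looking for a rise at 20 µM. For confirmation, or as a fallback, include 10 µM SB431542 with and without TGFβ. If that blocks bridging and adding 20 µM LY2109761 brings it back, you have good evidence of an off-target effect.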